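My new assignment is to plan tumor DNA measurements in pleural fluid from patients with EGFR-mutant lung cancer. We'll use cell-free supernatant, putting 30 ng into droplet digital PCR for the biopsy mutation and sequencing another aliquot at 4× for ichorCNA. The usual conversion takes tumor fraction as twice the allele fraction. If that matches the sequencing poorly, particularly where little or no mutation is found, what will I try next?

Too few template molecules would be anyone's first guess, but 30 ng supplies about 9,000 copies, plenty to catch an allele at even 1%.

What bothers me more is that I'd be judging a whole by one of its parts, then checking against a method whose baseline I haven't seen. The part may be unrepresentative, and the baseline may pass for signal. So I could call a tumor-rich fluid empty on EGFR alone, or credit a nearly empty one with several percent.

In plasma, a negative driver test doesn't limit the genome-wide fraction. And ichorCNA can stick near 5% there even at 6×, although it often goes lower and can return zero despite tumor DNA. I can only suspect that effusions behave similarly.

My next move, then, is to measure the floor in our hands. I'll run healthy plasma kept outside the normal panel, but since that's a different fluid, I also need benign effusions and cancer patients' effusions independently shown to have low burden. If they form a plateau, I won't quantify anything on it. EGFR-negative samples standing well clear will stay in as plausible positives. Another copy number program would only reuse the same reads, so for confirmation I'll go to the biopsy profile and any repeat drainage.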